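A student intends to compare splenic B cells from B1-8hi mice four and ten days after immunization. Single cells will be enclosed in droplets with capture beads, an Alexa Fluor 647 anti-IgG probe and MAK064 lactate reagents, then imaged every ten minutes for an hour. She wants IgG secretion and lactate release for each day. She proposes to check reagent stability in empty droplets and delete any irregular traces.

**Why will her stability check fall short?**

Empty droplets stay bright, as do cells without kit. With cells and kit together, however, roughly 10–60% of occupied droplets lose over a tenth of their probe signal within the hour, probably through oxidation. Their IgG secretion cannot be measured, and the affected share depends on immunization and timing.

**How should she identify those droplets?**

Before calculating secretion, she should follow whole-droplet intensity, I, since a bead-to-droplet ratio can mask the decline. Percentage loss is 100 × (first I − lowest subsequent I) / first I. Her cutoff is the median plus three standard deviations of the losses in occupied droplets run without kit, usually near 10%. She should flag anything higher, inspect it for tracking errors and report each day's flagged fraction.

**May she then delete them?**

No, because that would skew her sample toward cells releasing less lactate. She should retain their lactate values, enter their IgG as unmeasurable rather than zero, and compare IgG between days using parallel kit-free runs.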